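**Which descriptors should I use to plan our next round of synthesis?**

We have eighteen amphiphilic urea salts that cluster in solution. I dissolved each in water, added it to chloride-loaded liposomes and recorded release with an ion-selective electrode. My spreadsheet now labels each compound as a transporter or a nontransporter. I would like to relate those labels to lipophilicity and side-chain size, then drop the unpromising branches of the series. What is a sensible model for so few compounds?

**Best answer**

Verify the nontransporter labels before modelling them. A self-associating salt can give no significant electrode response from a plain-water stock yet move chloride when delivered in DMSO. Your model could therefore steer you away from working compounds.

Remake the series at 5 mM in neat DMSO, and pipette straight into stirred liposomes with no intermediate dilution in buffer. Begin at 10 mol% relative to lipid, which is 100 µL for 5 mL of 1 mM lipid. Weak carriers may need over 15 mol% for half release, so try larger volumes until matched DMSO blanks show appreciable leakage. Assign your labels from these blank-corrected runs.

DMSO is only a default, since the evidence covers one family and experience varies among labs. In a pH-gradient assay, some of those salts are about as potent from 95:5 water/ethanol as from DMSO, and the discrepancy is unexplained. Check a few of yours from all three solvents at one dose, using your electrode and one liposome batch. Then add stock solvent and concentration to your spreadsheet and to anything you publish.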